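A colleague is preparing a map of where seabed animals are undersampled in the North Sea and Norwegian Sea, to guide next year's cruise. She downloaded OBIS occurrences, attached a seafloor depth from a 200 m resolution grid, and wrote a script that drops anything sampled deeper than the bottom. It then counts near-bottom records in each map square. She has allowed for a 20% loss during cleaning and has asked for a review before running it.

Replace the deletion with two flags, one for a coarse contour check and one for the pixel comparison, and report their counts separately. In shelf-heavy downloads, the pixel rule can remove about half of the records that have a depth, largely on the shelf. The contour check may catch only a few per thousand.

Bottom samples lie right at the cutoff, so slight errors could reject entire stations. That explanation is untested, but rejection does not prove a record wrong. With perhaps one survivor in twenty labelled benthic, the cruise could end up visiting gaps that the script created.

She should revise it as follows.

1. Divide the region at the 500 m contour. Exclude and count records reported deeper than 500 m but positioned on the shallow side. This will miss errors within a zone.
2. Give records without depth a zone from their coordinates, mark them, and retain them for overall coverage and richness.
3. Calculate d = sampling depth − seafloor depth, both positive downward, and choose a tolerance t from the reported depth accuracy. Records are planktonic if d < −t, benthic if |d| ≤ t, and below the seafloor if d > t. Tally coastal records lacking a pixel separately.
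4. Replace the 20% allowance with the loss measured in a random sample. Keep flagged records on file but outside the habitat split.
5. Map the flags and tabulate them by source, station, decade, and zone. Small offsets suggest a resolution mismatch, while large or constant ones suggest faulty metadata.
6. Report counts at several tolerances, without assuming that a wider one will rescue most records. Check where known bottom dwellers land, since the labels describe only position.

Experience differs between labs, so her own sample should settle the expected loss. Any apparent gap that is full of flagged records needs investigating before it earns ship time.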